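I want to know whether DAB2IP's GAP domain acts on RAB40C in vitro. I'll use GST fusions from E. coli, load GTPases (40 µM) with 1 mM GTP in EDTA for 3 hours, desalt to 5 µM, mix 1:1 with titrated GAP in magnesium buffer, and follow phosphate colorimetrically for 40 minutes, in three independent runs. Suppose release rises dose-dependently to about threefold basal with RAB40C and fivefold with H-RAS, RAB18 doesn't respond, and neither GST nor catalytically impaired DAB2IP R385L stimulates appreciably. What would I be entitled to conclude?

A phosphate assay counts phosphate from any source, so a bacterial phosphatase or free phosphate in the GAP preparation could also give a dose-dependent rise. For that to explain these results, though, the same preparation should raise the signal with RAB18, which went through the same loading and desalting. It doesn't. Similarly purified R385L should carry similar contaminants, yet it is also inactive, and GST excludes the tag. Contamination is therefore not a credible explanation, while H-RAS confirms that the domain is functional.

I can conclude that DAB2IP's GAP domain stimulates GTP hydrolysis by RAB40C in vitro, to about threefold basal under these conditions. The activity depends on R385, consistent with the usual arginine-finger mechanism, and shows selectivity for RAB40C over RAB18.

The threefold and fivefold figures are each relative to that GTPase's own basal rate, so they don't rank catalytic efficiencies, and regulation in cells is a separate question. For the question asked, the answer is yes: the domain acts as a GAP for RAB40C in vitro.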